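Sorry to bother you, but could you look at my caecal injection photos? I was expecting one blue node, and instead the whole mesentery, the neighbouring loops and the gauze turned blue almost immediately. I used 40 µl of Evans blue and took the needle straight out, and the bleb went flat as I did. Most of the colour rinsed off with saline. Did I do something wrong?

It sounds as though the dye leaked back out of the needle hole, which is common and easy to fix. I can't see the photos here, but a collapsing bleb, blue gauze and colour that rinses off all point to a surface spill. The thin caecal wall struggles to hold 40 µl, and withdrawing straight away let it escape.

For the next attempt, I'd change these things:

- Use about 5 µl of 1% Evans blue, so the bleb is under less pressure. A Hamilton syringe with a 30G or finer needle makes this much easier to control.
- Enter almost parallel to the surface, bevel up, and advance 2 to 3 mm under the serosa, because a longer track seals better. You should still see the tip through the wall.
- Inject over about ten seconds, then leave the needle in place for another 20 to 30 seconds.
- Hold a damp cotton bud over the entry point as you withdraw and for about 30 seconds afterwards, without squashing the bleb.

Before injecting, tuck fresh, damp white gauze around the caecum. It protects the neighbouring loops and shows a leak immediately. If the bleb stays raised and the gauze stays clean, keep the tissue warm and moist and allow five to fifteen minutes. Look for fine blue lines leading to the nodes near the ileocaecal junction.

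Even without a leak, Evans blue can spread along the gut and colour several nodes. If you need to single out the draining node, use up to 10 µl of black Chinese calligraphy ink (such as AMI), which stays local and drains within seconds. Brands may differ, so check that yours darkens a node within a minute. Don't substitute India ink, which can sit in the bleb without draining.

If no bleb forms and the caecal contents darken, you have entered the lumen, so try a shallower angle at a new site. A small leak can usually be rescued by blotting and rinsing promptly with warm saline. If leaks persist, use two separate injections of about 2 µl each, and practise the needle angle on spare tissue from a cull.

I wouldn't use this mouse to judge which node drains the caecum, since spilled dye can stain nodes or reach them by other routes.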